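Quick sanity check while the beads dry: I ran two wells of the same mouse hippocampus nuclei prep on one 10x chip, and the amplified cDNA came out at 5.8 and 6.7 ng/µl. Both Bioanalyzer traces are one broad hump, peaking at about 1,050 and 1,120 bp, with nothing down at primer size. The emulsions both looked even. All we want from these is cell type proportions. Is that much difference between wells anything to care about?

No, that's about a 15% difference, well within normal variation from nuclei loading, bead recovery and quantification. The peak sizes are effectively the same, and a single broad hump around 1 kb with no primer peak is what you want from nuclei. None of it suggests a bias in cell type proportions.

Carry on with both, using the same index PCR cycle number. If you're taking the usual 10 µl into a 3' library, that's 58 and 67 ng, which fall in the same bracket. Pool by final library molarity, and treat the wells as technical replicates of one sample when you compare proportions. Go and elute before the beads crack.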